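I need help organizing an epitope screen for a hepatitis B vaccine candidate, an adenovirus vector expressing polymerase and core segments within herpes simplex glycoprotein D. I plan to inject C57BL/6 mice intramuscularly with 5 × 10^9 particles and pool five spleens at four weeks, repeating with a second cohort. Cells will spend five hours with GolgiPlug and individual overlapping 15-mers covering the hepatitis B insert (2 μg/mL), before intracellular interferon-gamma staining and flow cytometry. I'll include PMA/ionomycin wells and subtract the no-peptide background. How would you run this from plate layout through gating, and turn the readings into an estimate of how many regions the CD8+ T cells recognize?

Let's budget first. Five spleens give roughly 300 million cells or more, enough for duplicate million-cell wells for over a hundred peptides. Each plate gets several DMSO-matched no-peptide wells and a PMA/ionomycin well, kept apart to limit carryover, with spare cells for staining controls.

Could we get false hits? Vector- or glycoprotein D-specific cells would need chance cross-recognition of an HBV peptide, which should be rare. Short peptides at 2 μg/mL for five hours cause little bystander activation, and ongoing secretion appears in our background. We can cheaply retest hits on naive or control-vector splenocytes.

The bigger counting issue is overlap, because one 8–10-residue epitope can appear in two or three neighbouring 15-mers.

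So we stimulate, stain for viability and surface markers, fix, permeabilise and stain for interferon-gamma. We gate lymphocytes, singlets, live cells, CD3+, CD8+CD4− and finally interferon-gamma+, aiming for 30,000–50,000 CD8 events. A reasonable preset threshold is three times background and at least 0.05% after subtraction, in both cohorts. We plot responses along the sequence and merge adjacent positives that share a plausible epitope. The number of clusters is our estimate of regions recognised, and a conservative one, since pooling dilutes responses confined to one mouse and 15-mers can miss weak epitopes.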